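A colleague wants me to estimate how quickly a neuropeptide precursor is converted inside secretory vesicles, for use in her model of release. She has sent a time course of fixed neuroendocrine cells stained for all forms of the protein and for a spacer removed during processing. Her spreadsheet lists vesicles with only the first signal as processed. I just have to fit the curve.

Any rate I fit inherits that classification. If packaging hides the spacer, intact precursor gets counted as product, and my curve could be tracking concealment. First I will get cells that contain precursor but show no product on a reducing blot, then stain and image them exactly as she did. If their vesicles also lack only the spacer signal, I will leave the form unassigned and give no conversion rate. If the mismatch requires cleavage, I will confirm the product in isolated vesicles and then fit.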